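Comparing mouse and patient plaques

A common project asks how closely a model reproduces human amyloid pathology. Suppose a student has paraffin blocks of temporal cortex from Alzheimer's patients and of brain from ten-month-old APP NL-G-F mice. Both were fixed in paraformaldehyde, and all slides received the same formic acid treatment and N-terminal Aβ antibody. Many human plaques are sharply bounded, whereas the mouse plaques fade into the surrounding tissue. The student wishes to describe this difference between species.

Identical handling does not ensure equal preservation. Human plaques withstand this sequence, but knock-in mouse plaques can emerge looking diffuse, possibly because rapidly formed deposits are too weakly fixed to resist the acid. The mouse material must therefore be prepared again before species are compared.

Following saline perfusion, place fresh brains straight into Bouin's fluid for one day. It consists of saturated aqueous picric acid (explosive if dried), 37% formaldehyde and glacial acetic acid at 15:5:1, and it yields solid plaques. Retain a paraformaldehyde-fixed hemisphere from several animals as a control.

Pass the tissue through 70%, 80% and 90% ethanol, three absolute ethanols and three xylenes, allowing an hour each. Embed, section at about 6 µm, dewax, and retrieve for four minutes in 98% formic acid. Stain for N-terminal Aβ and for Aβ38 together with Aβ42.

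The effect is known only qualitatively, so inspect each pair under the same microscope settings. Looseness that disappears with Bouin's is no species difference. If only the original blocks are available, report the diffuseness as possibly artefactual, without claiming that mice build looser plaques than patients.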